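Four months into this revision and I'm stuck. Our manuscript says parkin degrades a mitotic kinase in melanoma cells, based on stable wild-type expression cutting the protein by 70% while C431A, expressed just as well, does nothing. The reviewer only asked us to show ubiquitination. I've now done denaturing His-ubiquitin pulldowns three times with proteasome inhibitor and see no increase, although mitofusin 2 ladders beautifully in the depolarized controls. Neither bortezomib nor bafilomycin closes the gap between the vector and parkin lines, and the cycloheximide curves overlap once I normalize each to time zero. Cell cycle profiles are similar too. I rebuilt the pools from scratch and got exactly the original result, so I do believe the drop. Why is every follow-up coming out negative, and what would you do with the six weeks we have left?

Your follow-ups are probably negative because parkin reduces the kinase's synthesis. Parkin is also a transcriptional repressor, and mutating C431 can disable repression along with ligase activity, so your C431A result fits either route. Overlapping decay curves, no inhibitor rescue and a working ubiquitination control all argue against degradation.

I would stop the pulldowns and run RT-qPCR this week on vector, wild-type and C431A cells from both sets of pools. Use exonic and intronic primers, DNase-treated RNA and no-RT controls. Also start a pool expressing wild-type parkin with an N-terminal nuclear export signal, which moves the intact ligase away from DNA. Then spend three weeks following the result:

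- If pre-mRNA and mRNA both fall, confirm reduced transcription with 4sU labeling. Recovery of mRNA and protein with exported parkin would support repression. The fusion may express poorly, so match wild type to it, and confirm export and mitofusin 2 ubiquitination in your cells. Check other mitotic transcripts too, since a shared drop would suggest FOXM1 or p53 and p21 signaling.
- If only mature mRNA falls, measure its decay over eight hours in 5 µg/mL actinomycin D.
- If neither falls, test translation by polysome qPCR or a short AHA pulse followed by capture and blotting.

Check that the kinase actually decayed during your chase, because two flat curves would be uninformative.

Keep the last two weeks for rewriting. The degradation claim has to go, but you can still say that parkin lowers the kinase and C431A does not, with your negative experiments as evidence about the route. Tell the editor now, and request an extension if needed. You may well not need to show that repression is direct, which would take promoter ChIP and a reporter lacking the binding site.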